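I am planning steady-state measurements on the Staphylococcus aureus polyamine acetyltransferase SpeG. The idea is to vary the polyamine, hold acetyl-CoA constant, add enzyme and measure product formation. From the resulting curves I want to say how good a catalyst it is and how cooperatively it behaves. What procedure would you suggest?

Pre-incubate the enzyme with its polyamine, use buffer containing 0.01% Triton X-100, work at 22 °C with about 1–2.5 nM monomer, and start with acetyl-CoA at 1 mM final. Together these give over a thousandfold higher apparent efficiency and less cooperativity than a warm, detergent-free assay with less acetyl-CoA and plentiful untreated enzyme added last. Which difference counts remains open, so judge pre-incubation only against polyamine-free enzyme assayed the same way. Adopt the full combination, and publish your conditions and order of addition with the constants.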